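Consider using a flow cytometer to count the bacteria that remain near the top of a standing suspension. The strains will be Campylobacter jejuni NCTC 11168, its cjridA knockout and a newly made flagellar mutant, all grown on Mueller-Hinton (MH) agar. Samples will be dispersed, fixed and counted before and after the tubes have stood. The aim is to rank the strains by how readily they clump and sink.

A count from the top of a tube records only how many cells have yet to sink, so two strains that have both finished settling can look alike however differently they got there. Let N0 be the starting concentration and Nt the concentration at time t. The percentage lost is 100 × (N0 − Nt) / N0. It begins at zero for every strain and cannot exceed 100. A difference in rate is therefore visible only within a window, and a more precise instrument cannot make up for missing it.

For the cjridA knockout, a dependable window is known from optical density readings. At 24 hours in MH with 0.002% Tween-20, it falls between the parent and an aflagellate strain. There are only informal indications that PBS and plain MH miss the gap and that it closes by 48 hours. Perhaps the detergent weakens adhesion enough to expose a rate difference. Alternatively, settling in plain media may just finish before the reading, in which case sampling earlier could work.

This reasoning gives the procedure.

1. Make MH with 0.002% Tween-20 at about 24 hours the default, and include the parent and an aflagellate pseC control.
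2. Since the new mutant may have a different window, also split it and both controls among PBS, plain MH and the Tween-20 broth. Prepare separate tubes for 2, 6, 24 and 48 hours.
3. Put 5 mL at OD600 1.0 in each glass tube, and remove the top 1 mL to obtain N0.
4. Leave the tubes undisturbed in air at room temperature, then take the top 1 mL for Nt. Disperse all samples identically, because a clump can register as one event.
5. Check that the parent settles and the pseC control stays suspended, remembering that this alone does not show that a partial defect is detectable.

Rank strains only within a shared condition. For the new mutant, keep a plain medium at its clearest time if it shows a gap, or confirm a Tween-only gap by complementation. If no gap appears, use motility and microscopy, including MH agar.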